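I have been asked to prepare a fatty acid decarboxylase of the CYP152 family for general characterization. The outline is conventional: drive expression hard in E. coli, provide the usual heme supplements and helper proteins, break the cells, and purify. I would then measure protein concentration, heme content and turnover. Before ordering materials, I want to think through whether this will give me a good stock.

The heme content of a directly purified stock is set while the cells are making the protein. Under heavy expression their heme supply falls behind, even with supplements, and my outline would deliver roughly one empty molecule for every loaded one.

The time to improve that is between clarification and purification. I need to measure total lysate protein, multiply its mass by 0.02, add that mass of hemin, and incubate for 16 hours. Each 100 mg of protein thus takes 2 mg. Afterward about three molecules in four carry heme, the preparation is active, and I recover around 1.5 times as much heme-bound enzyme.

I favour the reading that hemin slips into unoccupied pockets to make real holoenzyme, over the alternative that it lodges where it does no good. My heme measurement would count either, so I will also express turnover per heme.

The remaining quarter is a puzzle, but retreating purified enzyme does not fill it. I am ordering enough hemin for one lysate incubation and adding a day to the schedule.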